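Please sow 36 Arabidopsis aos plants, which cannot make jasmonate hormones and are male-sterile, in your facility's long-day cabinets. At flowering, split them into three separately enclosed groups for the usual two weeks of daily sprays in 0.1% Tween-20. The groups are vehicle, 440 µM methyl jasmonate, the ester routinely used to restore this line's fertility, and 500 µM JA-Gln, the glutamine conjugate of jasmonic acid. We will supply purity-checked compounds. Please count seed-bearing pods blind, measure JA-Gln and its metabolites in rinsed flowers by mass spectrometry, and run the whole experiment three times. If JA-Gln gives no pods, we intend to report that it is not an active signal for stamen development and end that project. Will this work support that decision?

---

Methyl jasmonate is volatile and could restore fertility in neighbouring plants, but separate enclosures address that, and the vehicle group would expose leaks or stray pollen. Twelve plants per group, repeated three times, are ample against a sterile background. JA-Gln might also be hydrolysed to jasmonic acid and converted to the active hormone JA-Ile. That would complicate a positive result, but the metabolite measurements would help, and it does not threaten a decision based on no pods.

Delivery is harder to dismiss. Methyl jasmonate is neutral and lipophilic, so it crosses cuticle and membranes readily and can enter closed buds as vapour. JA-Gln is nonvolatile, with a polar side chain and a carboxyl group that is largely ionised at cell wall pH. Tween improves wetting but does not remove that charge. Stamens need jasmonate while the sepals still enclose them, so similar spray concentrations could give very different doses where it counts. The positive control therefore shows that the plants can respond, without showing that a conjugate can reach the responding cells.

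Would the mass spectrometry settle this? Rinsing removes loose residue, but compound held in wax or between sepals would still be counted. Metabolites would suggest entry into living cells, yet those could be sepal cells or tissues of open flowers already past rescue. We could thus obtain a convincing signal from whole flowers while the young stamens received almost nothing, and an active compound would be declared inactive.

As written, the work would support only the statement that sprayed JA-Gln does not restore fertility. I am fairly confident that this gap matters, although the actual uptake is unknown. We should run it with an added JA-Ile group at the same concentration, and make the measurements on stamens dissected from closed buds. If JA-Ile rescues and JA-Gln reaches the stamens intact at comparable levels without giving pods, ending the project is justified. Otherwise, an absence of pods should be treated as inconclusive.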